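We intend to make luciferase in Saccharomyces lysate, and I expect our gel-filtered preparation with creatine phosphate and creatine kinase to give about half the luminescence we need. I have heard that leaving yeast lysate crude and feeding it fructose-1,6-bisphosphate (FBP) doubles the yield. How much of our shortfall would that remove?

FBP gives about twice the yield of creatine phosphate in crude Pichia lysate making green fluorescent protein, while creatine phosphate wins in filtered lysate. FBP also works in Saccharomyces, but you cannot assume any gain there. Filtration may explain the reversal, as might reporter, readout or batch.

Desalt half of one lysate and match the concentrations. Run both energy sources in both halves on one plate, in triplicate, with your luciferase, a few magnesium levels and no-template controls. Omit NAD, which lowers yield in crude Pichia lysate. Adopt the pairing that yields most.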